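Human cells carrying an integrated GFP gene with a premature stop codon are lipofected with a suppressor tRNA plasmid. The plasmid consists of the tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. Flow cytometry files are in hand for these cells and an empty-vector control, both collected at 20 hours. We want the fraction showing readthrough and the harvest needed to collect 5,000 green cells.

A cell turns green when it receives plasmid and makes enough tRNA, so the green fraction is the delivered fraction multiplied by the chance of sufficient output. A strong Pol II cassette on the same plasmid can shrink that second factor severalfold while the remaining positives look normally bright. This plasmid has no such cassette, since its resistance gene is bacterial and the reporter is chromosomal. No redesign or extra margin follows. Divide green cells by all live cells, setting the gate with the empty-vector control, and harvest 5,000 divided by the product of that fraction and your recovery.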